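Electron microscopy of antibody fragments is meant to show which sites on a vaccine protein the immune system recognises. Weakly binding fragments possibly drop off during purification, leaving real targets looking ignored.

Protease treatment is meant to remove only proteins outside a bacterium. If the envelope leaks, internal proteins disappear too and are scored as external, even while an anchored control survives. In both methods, a loss during handling can pass for biology.

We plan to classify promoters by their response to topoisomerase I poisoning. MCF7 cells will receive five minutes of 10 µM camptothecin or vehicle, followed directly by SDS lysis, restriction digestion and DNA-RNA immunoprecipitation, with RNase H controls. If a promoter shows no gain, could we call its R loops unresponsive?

That conclusion rests on something missing after extraction, when unstable components are the likeliest to have been shed.

| Role | Antibodies | Bacteria | Promoters |
|---|---|---|---|
| Step | Purification | Digestion | SDS extraction |
| Vulnerable part | Weak binders | Internal protein | Induced hybrids |
| False comfort | Strong binders | Anchored control | RNase H control |

Loss inflates the bacterial result, but deflates ours. SDS converts trapped topoisomerase complexes into permanent nicks, which probably release nearby hybrids. A briefly responding promoter can therefore look inert. RNase H shows only that the surviving signal comes from hybrids.

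**What to do:** Withhold the classification, because immediate lysis hides real increases. Wash out the drug and allow about 15 minutes in warm medium for resealing before lysis. Since hybrids may change during that wait, also treat cells expressing tagged, inactive RNase H1, crosslink them as the pulse ends and perform R-ChIP, which uses that protein to locate hybrids. A gain found both ways, but missed after immediate lysis, points to extraction loss.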